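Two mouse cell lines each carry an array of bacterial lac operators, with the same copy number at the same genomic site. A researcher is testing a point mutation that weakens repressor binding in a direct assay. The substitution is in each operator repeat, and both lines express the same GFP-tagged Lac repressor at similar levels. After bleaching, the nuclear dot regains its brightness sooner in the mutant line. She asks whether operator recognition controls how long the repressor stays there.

Fluorescence returns as bleached molecules leave and bright ones replace them, so recovery reflects every contact that holds a protein in place. This causes trouble when the protein is mutated. A pocket substitution can leave assembly intact while weakening contact with another slow partner, and that association must be measured before faster recovery is credited to the pocket.

Here the substitution is in the DNA. The repressor is identical in both lines, so none of its partner-binding surfaces has been altered. Weaker operator binding has also been confirmed directly. The standard analysis can proceed.

Let b be the fraction of bound repressors that are bleached. If they escape the array at an effective rate k and are replaced from a large bright pool, db/dt = −kb. Thus b decays exponentially, and the signal follows

F(t) = F∞ − (F∞ − F0)exp(−kt),

where F0 is the first postbleach value and F∞ is the plateau.

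1. Collect prebleach frames, bleach the dot and image until the signal levels off. Use matching settings for both lines, and sample cells on several days.
2. Subtract background from the dot and from an unbleached nuclear reference. Divide the first result by the second, then scale the prebleach average to one.
3. Bleach an equal area away from the array. Much faster recovery there indicates that travel through the nucleoplasm is not the slow step.
4. Fit the equation to each cell, and inspect the residuals to see whether one exponential is adequate.
5. Calculate the apparent residence time as 1/k, or t½/0.693, and compare its distribution between lines.

A reproducibly shorter time at the mutant array supports the straightforward conclusion that operator recognition helps retain the repressor. The value describes residence in the whole array, because a molecule may rebind neighboring operators before it escapes.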